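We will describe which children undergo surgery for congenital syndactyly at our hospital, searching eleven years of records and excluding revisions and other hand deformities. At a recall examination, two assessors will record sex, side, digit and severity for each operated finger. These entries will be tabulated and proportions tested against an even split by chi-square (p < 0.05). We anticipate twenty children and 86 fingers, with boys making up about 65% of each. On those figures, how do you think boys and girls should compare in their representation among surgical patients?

Let's put the two counts side by side. With twenty children, 65% gives us 13 boys and 7 girls. With 86 fingers, it gives us about 56 from boys and 30 from girls. The proportion is the same, so we need to ask whether it matters which count enters the test.

For fingers, we expect 43 in each group, and chi-square comes to about 7.9, with p near 0.005. For children, we expect 10 in each group, and chi-square is 1.8, with p near 0.18. An exact binomial test gives about 0.26. The choice therefore takes us right across the significance threshold.

Sex belongs to the child, and a boy with four operated fingers is still one observation of it. Because our entries are recorded per finger, testing them directly counts each child 4.3 times on average and inflates chi-square by about that factor. Syndactyly joins neighbouring digits and is often bilateral, so this repetition is built in. With twenty children, we would need at least 15 boys to reach significance.

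We should report that boys outnumber girls 13 to 7, but that this does not differ significantly from an even split. The 95% confidence interval for the proportion of boys is roughly 41% to 85%, which allows both equal representation and a substantial male excess. The planned finger-level test would give a misleadingly significant result, so we should test sex with one row per child and keep the finger entries for describing digit and severity.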